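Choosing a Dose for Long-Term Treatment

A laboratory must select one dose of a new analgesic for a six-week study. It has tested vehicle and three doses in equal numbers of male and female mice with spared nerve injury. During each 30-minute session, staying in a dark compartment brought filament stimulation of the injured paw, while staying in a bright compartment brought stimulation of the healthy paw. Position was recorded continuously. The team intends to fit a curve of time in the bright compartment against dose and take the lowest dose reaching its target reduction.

Both sexes contribute to the zero-dose point that anchors this curve, and nobody has established that both learned to escape. Place escape/avoidance can succeed in male mice and fail in females under identical conditions, with little difference in session totals. A sex without avoidance offers nothing for any dose to reduce. Including it can halve the height of the curve, leading the team to choose an excessive dose or abandon the compound.

Dose selection therefore begins with the time course. Divide each session into six five-minute intervals, express time in light as a percentage of each, and draw individual trajectories by sex and dose. Avoid cumulative percentages, whose successive values are strongly correlated. Define the shift as the final percentage minus the first. Fit a repeated-measures mixed model containing dose, sex, interval and their interactions. An interaction of sex with interval argues against a common curve, but a nonsignificant one offers little reassurance in small groups.

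Next comes the essential decision, made on vehicle animals one sex at a time. They should prefer darkness overall and increasingly leave it. Judge this from the mean shift, its confidence interval and the proportion of mice shifting upward. Combine the sexes only if both qualify and behave alike. Otherwise, display the failing sex's data and describe its dose response as inconclusive.

For qualifying animals, estimate each dose's difference in shift from vehicle, with a confidence interval, and base the choice on those contrasts. Examine crossings for sedation at high doses, allowing for their tendency to vary with time in light. Examine withdrawal thresholds as well, because sensory relief can explain reduced avoidance and can occur where avoidance never developed.

Evidence for failure in females is limited and its cause is unknown. It warrants a pilot in each sex, with sham and unstimulated controls, to adjust stimulation and set group sizes. It does not warrant removing females from the long-term study.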